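A solid with a large surface can bind substances through many feeble contacts, even when nobody intends it to bind anything.

Certain enzymes that cut and rejoin sugar chains, for example, seem to work poorly on cellulose, probably because they become stranded on its fibres. Plenty of albumin raises their activity there while scarcely changing it on soluble substrates, so an apparent preference depends partly on the assay.

Similarly, protein added to opened cells to follow its entry into nuclei can adhere to leftover cytoplasm. Because import is scored as nuclear signal relative to cytoplasmic signal, it reads low. In each case, sticking appears to affect one side of a comparison more than the other.

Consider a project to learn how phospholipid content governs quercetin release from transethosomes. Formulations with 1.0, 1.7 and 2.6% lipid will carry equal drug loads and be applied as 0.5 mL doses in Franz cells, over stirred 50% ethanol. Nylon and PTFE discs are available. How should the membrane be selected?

This comparison also takes place against a finely divided solid, which need not detain all samples equally. The disc stands where the fibres and cytoplasm stood, and vesicles are probably what adheres. On nylon, the penalty falls on lipid-rich formulations, so the project could wrongly conclude that adding lipid slows release. Albumin or detergent helps in the earlier examples, but either might change release itself. Here we must choose the surface.

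Make that choice with all three formulations, since equal rates for free drug can conceal opposite rankings for vesicles. Include a drug solution of the same concentration and solvent, and run about six replicates on each presoaked 0.2 µm membrane for eight hours. Plot cumulative release against the square root of time, taking the linear slope as the rate and the squared horizontal intercept as the lag. Extract the used discs in ethanol and assay them. Reject a membrane with slower release, longer lag and more retained drug, especially at 2.6% lipid, however impressively it separates solution from formulation.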